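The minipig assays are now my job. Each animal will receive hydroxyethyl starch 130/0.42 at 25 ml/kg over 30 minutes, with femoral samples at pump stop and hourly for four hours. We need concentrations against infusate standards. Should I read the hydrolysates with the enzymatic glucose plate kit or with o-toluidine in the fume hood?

One option estimates a whole from a recognizable part, which works only while that part's share holds steady. Mac-2 staining breaks down this way, missing more macrophages as arterial plaques age and fewer cells carry its target.

The kit's recognizable part is unsubstituted glucose. Its share shrinks in the animal, probably through selective cleavage and elimination, so I would understate exposure.

Could I use the kit for just the pump-stop tube? No, because in pigs most of the shift is already over by then. I should expect total glucose to give values around 15–30% higher at the start as well as at four hours. I will use o-toluidine for every reported concentration and take the standards through the same preparation.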